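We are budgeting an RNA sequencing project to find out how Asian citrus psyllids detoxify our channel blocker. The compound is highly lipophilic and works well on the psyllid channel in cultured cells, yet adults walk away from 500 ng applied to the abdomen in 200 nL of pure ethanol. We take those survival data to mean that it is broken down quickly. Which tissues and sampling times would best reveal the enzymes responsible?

Your droplets contained only compound and ethanol, so survival may reflect poor entry. Dissolved lipophilic material can appear inert until a little nonionic surfactant is present, and the potency gap can exceed tenfold. You could end up sequencing insects that were barely exposed.

Settle this before choosing tissues. Dilute 1% Tween-80 in ethanol a hundredfold to 0.01%. Use it to prepare your compound at 2.5 mg/mL, to make four successive threefold dilutions and to treat controls. Set up an equivalent series and control in pure ethanol. Dose about ten chilled adults per group in each of three cohorts, then read mortality at 24 hours. Each vehicle should kill under 10%. Correct each series as (T − C)/(1 − C), using its treated and control death proportions.

If Tween-80 reveals activity, formulation was limiting and your original argument for rapid breakdown falls away. That outcome is not assured, as few compounds have been examined this way. If both series fail, try other carriers, injection and metabolic synergists to separate entry from detoxification before paying for sequencing.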